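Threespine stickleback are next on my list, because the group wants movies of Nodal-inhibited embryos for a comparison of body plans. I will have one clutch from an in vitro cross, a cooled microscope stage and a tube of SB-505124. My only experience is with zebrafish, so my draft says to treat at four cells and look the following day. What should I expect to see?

That 4-cell start is borrowed from another species, and I have only one clutch to spend on it. Medaka embryos can disintegrate if Nodal inhibitor arrives before blastula. The finding is unexplained and thinly supported, from a single strain, and whether stickleback need the delay isn't established. There is, however, a workable stickleback schedule that starts later.

It calls for incubating at 16 °C until 20 hours after fertilization, adding 15 µM SB-505124 at stage 10, and imaging for 120 hours at 15–18 °C. I'll run siblings in matched solvent alongside. Looking the next day would be much too soon for these slow, cold embryos.

By late segmentation I should see much the same defects as in zebrafish, with somites missing, the central nervous system badly affected and the eyes often fused. I won't claim a complete block or anything about signaling before treatment. With a spare clutch, I could check early against late dosing, with solvent controls for both. This clutch gets the drug at stage 10.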